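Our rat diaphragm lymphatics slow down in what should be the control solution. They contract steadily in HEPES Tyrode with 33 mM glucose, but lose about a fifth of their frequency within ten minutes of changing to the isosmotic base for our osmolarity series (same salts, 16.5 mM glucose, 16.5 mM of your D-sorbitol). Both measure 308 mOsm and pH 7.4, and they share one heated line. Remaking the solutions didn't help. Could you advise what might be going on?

My best bet is the sorbitol itself. It is not inert in rat diaphragm lymphatics and can slow them by as much as you describe, even at constant osmolarity. Metabolism through the polyol pathway may be responsible, but the mechanism is unproven. A new lot is unlikely to help, so I'd change to mannitol.

The other candidates are the changeover itself, since reservoirs sharing a line can still differ in flow, oxygenation and delivered temperature, and a direct effect of lowering glucose, although 16.5 mM should be ample fuel.

To separate them, try these for 15 minutes each, returning to your original Tyrode in between:

- Replace the sorbitol with 16.5 mM mannitol. If frequency holds, sorbitol is the cause.
- Switch to the original Tyrode from the second reservoir, with a probe beside the tissue. If the vessel slows, match the flow, gassing and prewarming. If it also fails to recover on switching back, suspect rundown.
- If mannitol also slows it but the sham switch doesn't, suspect the glucose reduction. Try keeping 33 mM glucose and replacing 10 mM NaCl with about 18 mM mannitol. Check this against your original Tyrode before adopting it, because lowering NaCl can itself suppress contractions.

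For the series, keep the salts and 16.5 mM glucose fixed and vary only mannitol. Adding 1, 16.5 or 33 mM gives about 290, 308 or 324 mOsm, which you should confirm by osmometer. Taking your baseline in sorbitol won't solve the problem, because its dose would still change with every osmotic step.

Mannitol is only dependable for about 20 minutes in this tissue, so equilibrate in your original Tyrode. Then record five minutes of baseline in the mannitol control and up to 15 minutes in one test solution per specimen. Run time-matched mannitol controls alongside.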